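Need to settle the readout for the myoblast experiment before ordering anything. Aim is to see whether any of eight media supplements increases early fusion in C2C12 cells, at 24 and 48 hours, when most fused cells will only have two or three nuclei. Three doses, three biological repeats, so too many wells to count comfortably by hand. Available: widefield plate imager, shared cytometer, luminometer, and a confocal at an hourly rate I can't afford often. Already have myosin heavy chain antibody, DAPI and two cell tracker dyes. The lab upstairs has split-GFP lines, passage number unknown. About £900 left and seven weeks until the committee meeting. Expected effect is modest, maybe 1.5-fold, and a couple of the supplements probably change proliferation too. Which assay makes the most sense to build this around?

Build it around two-colour mixing on the widefield imager, counting cells that contain both trackers and at least two nuclei. Myosin staining alone makes touching cells hard to distinguish from early fusions. Cytometry confuses doublets with fusion, and unvalidated split-GFP lines could eat your seven weeks.

Label two populations separately, starting around 2 to 5 µM, wash well and seed 1:1 in 96-well plates. Add supplements at near confluence with the switch to 2% horse serum. Use triplicate wells and vehicle controls on every plate, fix at 24 and 48 hours, add DAPI and take about nine fields per well at 10× or 20×.

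Have CellProfiler report the fraction of nuclei in double-positive multinucleated cells. You'll miss about half the two-cell fusions, but equally across treatments. Report total nuclei too, and retest hits at several densities, since normalising doesn't remove crowding effects. Add myosin staining if you have a spare channel, to help separate differentiation from fusion.

Spend week one on a pilot, checking dye retention at 48 hours, setting thresholds on single-colour and freshly attached mixed cells, and comparing 20 fields with blind hand counts. If the dyes fade or transfer, fall back on an automated myosin/DAPI fusion index. Put the money into imaging plates, one serum lot and one confocal session to confirm hits.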